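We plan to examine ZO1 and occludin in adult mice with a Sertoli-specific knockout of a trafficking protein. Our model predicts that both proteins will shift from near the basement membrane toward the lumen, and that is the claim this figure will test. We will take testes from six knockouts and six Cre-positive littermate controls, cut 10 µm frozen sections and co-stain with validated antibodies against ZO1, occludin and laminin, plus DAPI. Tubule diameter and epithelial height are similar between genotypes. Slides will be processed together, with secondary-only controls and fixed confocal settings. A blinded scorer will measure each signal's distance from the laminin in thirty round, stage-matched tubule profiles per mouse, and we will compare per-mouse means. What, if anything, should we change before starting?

The claim concerns position along the basal-to-luminal axis, and distance from laminin measures that directly. A thinner epithelium or shrunken tubule could distort raw distances, but height and diameter are similar between genotypes, so normalizing would add little. Round profiles limit errors from oblique cuts, and stage matching handles the normal movement of the barrier as spermatocytes cross it.

The controls also fit. Cre-positive littermates account for effects of the recombinase, joint processing limits staining differences, and per-mouse means put replication at the right level. So far, this looks ready to run.

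If the finished figure nevertheless misled us, how would that have happened? My best guess is that the knockout simply lost its basal junctional signal. The remaining cytoplasmic staining, or ZO1 normally found further up the epithelium, would then pull the average distance toward the lumen without any protein having accumulated there. A trafficking defect could plausibly cause such a loss by sending occludin for degradation.

Yet I doubt that would pass unnoticed in this design. The normal basal belt is conspicuous, and with fixed confocal settings, a belt that has faded should look quite different from staining that has moved inward. Secondary-only sections help establish the background, and the two proteins are measured separately. The planned images therefore already contain what is needed to tell loss from displacement.

Resolution worries me less, since confocal imaging of 10 µm sections should readily resolve a shift of a few micrometres. Six mice per group could miss a subtle change, but is reasonable for the redistribution predicted. A tracer assay would address barrier leakage, which this figure does not claim.

I would start with the design unchanged. My only precaution would be to fix the rule for what counts as signal before scoring, using one threshold per antibody across genotypes, so that faint residual haze is not measured as displaced protein. I am quite confident this will test the prediction fairly, whichever way the result falls.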